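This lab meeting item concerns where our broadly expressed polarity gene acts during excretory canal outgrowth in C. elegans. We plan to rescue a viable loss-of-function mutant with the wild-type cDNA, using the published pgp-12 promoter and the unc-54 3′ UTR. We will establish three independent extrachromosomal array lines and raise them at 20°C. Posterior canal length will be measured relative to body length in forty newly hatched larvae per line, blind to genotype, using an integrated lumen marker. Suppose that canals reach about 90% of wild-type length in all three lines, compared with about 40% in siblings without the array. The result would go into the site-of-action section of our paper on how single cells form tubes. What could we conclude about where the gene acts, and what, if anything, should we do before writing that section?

The obvious reading is that the gene acts in the canal cell, so let's ask what else could take us from 40% to 90%. Three independent lines make an array peculiarity unlikely, blind scoring handles our expectations, and normalizing to body length handles size. Siblings share the background, temperature and lumen marker. Maternal product from the array could reach both groups, so it would hardly explain their difference.

Could the construct be supplying the gene from a neighbor? The canals grow along the hypodermis, and multicopy arrays with the unc-54 3′ UTR can express ectopically. All three lines would share any leak built into the construct. The pgp-12 promoter is a well-established canal driver, but specificity in larvae and adults doesn't establish specificity in embryos, when the outgrowth we're scoring happens. Rescue at hatching tells us that expression came early enough, but not where it came from. With a broadly expressed polarity gene, a little hypodermal product might plausibly repair the surface the canal grows on.

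A fluorescent tag could reveal such a leak, but could also miss enough protein to rescue. Spontaneous array loss gives us a better test. If the gene works within the canal cell, larvae that lost the array there but kept it in the hypodermis should have short canals. If a hypodermal leak is responsible, they should still be rescued. Those animals will be uncommon, but the hypodermis draws on several lineages, so they should be obtainable.

Even then, rescue shows that expression in a cell is sufficient, without showing that the endogenous gene is required there. Our marker also reports the lumen, so the claim concerns lumen-bearing canal length at hatching.

Before writing, then, we should score those mosaics, using a rescuing array that carries a broadly expressed, cell-autonomous nuclear marker. We expect rescue to follow the canal cell, and are fairly confident, since embryonic leak is only a possibility. If it does, we can write that expression in the canal cell restores most early outgrowth, supporting a cell-autonomous site of action.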